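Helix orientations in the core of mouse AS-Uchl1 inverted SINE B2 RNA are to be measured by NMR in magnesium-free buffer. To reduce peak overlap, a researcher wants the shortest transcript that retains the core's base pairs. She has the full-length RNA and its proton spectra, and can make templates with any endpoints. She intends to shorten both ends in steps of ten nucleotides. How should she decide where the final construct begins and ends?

Compare every fragment's imino proton spectrum with the parent's, and keep trimming past a mismatch. The reasoning starts with the signals.

Imino protons exchange rapidly with water unless protected, usually by base pairing. Their frequencies reflect their surroundings. Thus, at matched buffer, temperature and concentration, preserved pairing should retain the core peaks and add none.

Each fragment folds afresh, so one failure cannot condemn shorter ones. In this RNA without magnesium, removing 30 nucleotides per end disrupts native pairing, further 3′ trimming restores it, and one more deletion introduces non-native signals. Stopping early leaves nearly 40 unnecessary nucleotides.

It follows that she should move each end separately and scan between differing neighbours, down to single nucleotides. Since both deletion and disruption erase peaks, she needs imino NOESY, which connects adjacent pairs, to distinguish them.

A student asks, "Does anyone know why one nucleotide matters so much?"

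The cause is unsettled. The last residues might touch a distant hairpin or secure a helix against a rival fold. Either way, she should take the shortest fragment whose NOESY matches the parent's core.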